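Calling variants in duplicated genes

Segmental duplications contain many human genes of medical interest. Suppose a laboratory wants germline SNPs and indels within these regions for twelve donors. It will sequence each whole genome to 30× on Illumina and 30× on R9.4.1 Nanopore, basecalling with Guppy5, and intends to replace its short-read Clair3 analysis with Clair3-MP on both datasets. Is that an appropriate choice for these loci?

It is. Joint calling loses overall when adequate short reads are paired with shallow long reads: adding only 10× R9.4.1 to 30× Illumina gives Clair3-MP about triple the error of short-read Clair3. Here the Nanopore depth equals the Illumina depth. With 30× of each, overall error falls, and both SNPs and indels improve in duplicated regions. Indels remain worse across the genome as a whole, but that is outside this laboratory's question.

The analyst should align both datasets to one reference, run Clair3-MP with the matching model, and extract the calls within the duplications. Because performance varies between laboratories, ordinary validation still applies. One chromosome of a truth sample withheld from training, at the same chemistry and depths, is called from each platform alone and from both. SNPs and indels in duplications are scored separately, and the gain is confirmed when (1 − joint F1)/(1 − best single-platform F1) is less than one.

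The laboratory should proceed with joint calling for these loci as planned.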